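When does a weak response tell you about the target? Consider a chemical that blocks a transporter by reacting with a site inside the cell. Even in great excess, it may inhibit only partly. Open the membrane with enough detergent, and inhibition becomes complete: the limit was how much got in.

Or consider an antibiotic tested on infected tubing under a rodent's skin. It can appear useless against intact tubes and yet work on tubes slit open. Tissue plugging the ends probably shields the bacteria. Both experiments measure the route to the target along with the target itself.

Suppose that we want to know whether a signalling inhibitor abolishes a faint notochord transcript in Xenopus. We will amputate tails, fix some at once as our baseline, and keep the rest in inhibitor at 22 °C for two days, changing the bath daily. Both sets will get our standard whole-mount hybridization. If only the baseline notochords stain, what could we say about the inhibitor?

Our comparison sets an exposed interior against an enclosed one, and enclosure alone can reduce the response to anything added from outside. Take care with the matching: it is the staining reagents that correspond to the chemical and the antibiotic. The baseline notochord is the slit tube. By two days, wound epithelium normally covers its end, and ordinary staining can miss real expression. We could credit the inhibitor with the effect of healing, so we can say nothing yet.

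Add vehicle-treated two-day tails, and calibrate on those. Digest with proteinase K for 15 minutes, make every wash in PBS with 0.2% Tween last 10 minutes, and allow about 24 hours in BM Purple with levamisole. As with detergent, too much treatment does damage, so check that epithelium and blastema survive. These timings rest on limited evidence and may not equalize access, so confirm any difference between inhibitor and vehicle by sectioning first and hybridizing afterwards.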